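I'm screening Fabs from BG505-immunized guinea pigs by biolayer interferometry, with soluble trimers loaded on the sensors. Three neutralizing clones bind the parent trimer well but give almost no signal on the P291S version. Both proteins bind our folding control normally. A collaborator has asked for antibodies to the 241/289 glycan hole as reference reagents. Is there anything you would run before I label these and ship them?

Hold the labels, because P291S blocks C3/V4 antibodies too. Load sensors with separate 241, 289 and 465 knock-ins, 357–360 and 396 mutants, and glycan 339 and 392 deletions. Compare each with the parent, then confirm losses by neutralization.

Ship clones that lose 241 binding and tolerate most C3/V4 changes, after microscopy rules out a fusion-peptide footprint. Sensitivity at 357–360 or 396 indicates only the C3 region. Among those clones, needing glycans 339/392 while tolerating 241 points to C3/V4. Losing only 465 among the knock-ins suggests C3/465, though that distinction still needs validation.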